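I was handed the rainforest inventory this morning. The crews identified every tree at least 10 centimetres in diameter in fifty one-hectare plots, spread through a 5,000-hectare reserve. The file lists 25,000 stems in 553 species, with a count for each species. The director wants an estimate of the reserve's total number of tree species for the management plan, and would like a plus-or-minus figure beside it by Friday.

I'll test the logseries first, looking for about two singletons per doubleton and running a chi-squared test. If it passes, s = α ln(1 + n/α), with my 553 species and 25,000 stems, gives α ≈ 100. With a = 50 and A = 5,000, ω = aα/n ≈ 0.2, so S = α ln(1 + A/ω) is about 1,014.

Could I attach Fisher's variance? It would give √(α ln 2), around 8. But I'd get that same figure from ten times as many plots, so it can't be measuring my uncertainty about the unvisited 99%.

I need Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), where U = S − s, x = a/(a + ω) and X = A/(A + ω). Unseen species contribute about 460 and parameter uncertainty about 470. That makes the standard error roughly 30, nearly four times larger, and the 95% margin ±60.

I'll check coverage by simulating and refitting inventories. My wording will be "about 1,010 ± 60, if the logseries holds across the reserve", since clumping and model error are excluded and field validation reaches only a doubling of area.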